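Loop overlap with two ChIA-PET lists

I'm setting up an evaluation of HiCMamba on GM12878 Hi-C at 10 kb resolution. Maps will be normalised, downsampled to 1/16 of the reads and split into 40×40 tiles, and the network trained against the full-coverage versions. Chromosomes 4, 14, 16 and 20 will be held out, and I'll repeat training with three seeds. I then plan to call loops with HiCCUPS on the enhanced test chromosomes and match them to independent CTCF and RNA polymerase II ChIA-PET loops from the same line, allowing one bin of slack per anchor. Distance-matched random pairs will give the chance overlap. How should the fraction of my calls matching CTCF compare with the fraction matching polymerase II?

HiCCUPS detects sharp, focal peaks, which in GM12878 are mostly cohesin loops anchored at convergent CTCF sites. Polymerase II contacts are often shorter or more diffuse and are called less readily at 10 kb. Could loops invented by the network upset the comparison? They would mostly match neither list, enlarging the shared denominator and lowering both fractions without reversing their order.

The CTCF fraction should therefore be clearly higher than the polymerase II fraction, with both above the distance-matched chance overlap. Some calls will match both lists, because active promoters often lie near CTCF anchors, so the fractions need not sum to one.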